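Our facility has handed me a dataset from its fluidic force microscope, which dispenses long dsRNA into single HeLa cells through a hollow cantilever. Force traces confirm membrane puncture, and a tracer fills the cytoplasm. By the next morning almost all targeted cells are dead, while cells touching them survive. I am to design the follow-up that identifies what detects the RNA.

The force trace proves entry, but I cannot read the RNA's later whereabouts from it. Nor can surviving neighbours tell me what happens in a target's endosomes. A cantilever leaves the same question open as a glass needle.

In HeLa, rapid, complete killing needs endosomal signalling as well as PKR. Translation arrest drains cFLIP, freeing caspase 8 to respond to TRIF. A purely cytosolic screen would find PKR and miss its partner.

My priority is therefore to target TRIF knockouts beside parental, PKR and double knockouts. I will replace the overnight photograph with imaging from hour 3 to hour 24 to catch incomplete protection. Separate dishes will get 20 µM chloroquine or 20 mm ammonium chloride's correct millimolar dose, 20 mM, for six hours first, with granule staining to show that PKR still responds.

To expose cooperation, I will pair 5 µg/ml external poly I:C with drug-activated PKR and compare each alone. Extra cFLIP should partly rescue the pair. How the RNA would reach endosomes remains unsettled, and I will delete TLR3 before naming it.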